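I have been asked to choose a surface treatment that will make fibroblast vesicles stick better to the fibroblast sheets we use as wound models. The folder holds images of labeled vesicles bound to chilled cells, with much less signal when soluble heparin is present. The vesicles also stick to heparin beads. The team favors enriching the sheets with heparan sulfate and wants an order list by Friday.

Before ordering, I need to know which way heparan sulfate (HS) acts. Heparin is more sulfated and binds more partners, so these data cannot tell me. With fibroblasts, removing HS from either cells or vesicles can raise attachment about 2- to 2.5-fold despite heparin blocking it. Adding HS might strengthen a barrier.

I will order heparinases I and III first and digest each surface separately, alongside mock and chondroitinase controls. I must verify removal, repurify the vesicles, and match their counts and brightness before binding for an hour at 4°C.

Above all, I will set the gain on a digested pilot, keeping detection linear from 0.1 to 5 times mock. Our old settings could clip the very improvement we want.

From fluorescence per nucleus, I will calculate exp(mean(ln(treated/mock))) across independent pairs and t-test the log ratios against zero. A rise would favor stripping HS, while a fall would keep enrichment in play. Findings differ between labs, so the recommendation waits for this check on our sheets.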